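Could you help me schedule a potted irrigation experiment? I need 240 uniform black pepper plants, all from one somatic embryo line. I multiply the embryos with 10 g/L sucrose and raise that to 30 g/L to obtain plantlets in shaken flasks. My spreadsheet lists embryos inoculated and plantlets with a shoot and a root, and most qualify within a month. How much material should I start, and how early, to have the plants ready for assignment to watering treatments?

Change the conversion sugar to glucose before fixing any dates. Sucrose gives respectable plantlet counts in pepper, but the taproots are weak and the tissue is glassier. About half may die during hardening, even after extra rooting on charcoal. Glucose produces thick, branched taproots, with few losses under controlled conditions. Your spreadsheet would score both kinds as rooted.

1. Continue multiplying in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose, because 3% glucose suppresses multiplication.
2. Make full-strength, hormone-free liquid SH with 30 g/L glucose as its only sugar. Set the pH to 5.8 and autoclave for 15 minutes at 121°C.
3. Add about 50 mg of torpedo to cotyledonary embryos to 50 mL in each 250 mL flask, recording their number. Shake at about 25°C with 16 hours of light daily.
4. Supply fresh medium after 15 days.
5. At about 30 days, plant green, thick-rooted plantlets straight into 1:1 sand and potting soil. Send only poorly rooted ones to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal.
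6. Keep the pots under moistened clear bags for 15 days, at about 25°C and 70% room humidity, with the same day length.

Run this first as a pilot alongside sucrose, with three or more flasks each, since support is limited to closely related varieties hardened indoors. Record taproot thickness, branching, glassiness and survival. Multiply the conversion fraction by the survival fraction, adopt the route with the higher product, and divide your target by it.

Aiming for 300 plants would let you select 240 of similar size. If your yield were 0.9, you would start 334 embryos. Allow about 45 days for the pilot and another 45 for production, plus time to multiply embryos and grow the plants to your starting size.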